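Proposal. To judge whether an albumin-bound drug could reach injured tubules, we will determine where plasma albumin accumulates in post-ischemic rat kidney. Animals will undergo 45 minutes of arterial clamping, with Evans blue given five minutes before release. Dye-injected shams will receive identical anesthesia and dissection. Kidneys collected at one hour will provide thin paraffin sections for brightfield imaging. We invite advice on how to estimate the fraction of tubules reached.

Review. Many readers will ask whether surgery alone causes leak, but your matched shams address that. The open choice matters more, since it involves carrying a visible marker from the scale of an organ to that of a processed slice. Along the way a marker can be dissolved out, or left in too shallow a layer to register, so that territory it reached appears untouched.

Your kidneys should be strikingly blue, and counting blue tubules will seem natural. Yet in this preparation colour can be confined to vessels although albumin has spread widely. The evidence is limited and qualitative, and both explanations remain conjecture. You could nevertheless abandon a useful carrier in the belief that it never leaves the circulation.

Please specify albumin immunohistochemistry as the primary readout, and limit Evans blue to documenting gross leak and reperfusion. Begin with anti-albumin at 1:1000 overnight at 4 °C and peroxidase detection, titrating until shams show only faint vessels and small droplets. Quench endogenous peroxidase, and include no-primary and chromogen-only controls on injured tissue. Use blue red cells in an adjacent unstained section to establish which regions regained blood. Then estimate the fraction reached from tubules with luminal or diffuse cytoplasmic albumin, reporting the corticomedullary boundary separately, as staining there can be almost universal within an hour.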